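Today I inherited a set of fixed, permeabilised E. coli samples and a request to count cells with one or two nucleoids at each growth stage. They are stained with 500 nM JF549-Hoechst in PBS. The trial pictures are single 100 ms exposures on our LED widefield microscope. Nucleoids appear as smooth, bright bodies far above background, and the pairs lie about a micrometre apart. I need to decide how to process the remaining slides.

These are single snapshots at 500 nM, so each nucleoid is the summed glow of many molecules. I am not localising individual binding events at all.

That settles the buffer question. In single-molecule PAINT, with this probe at hundreds of picomolar, the photons from each brief visit limit precision. There I would replace PBS with Tris and cysteamine for the extra brightness. Here diffraction sets the resolution, the signal is already ample and the objects are comfortably separated. More photons would not change a count of one or two, so I will stay with PBS.

I will stain every sample for the same time and choose one exposure that avoids saturation. I will select fields in transmitted light, so that the DNA pattern cannot influence my choice, and then take the fluorescence pictures. After subtracting background, I will outline cells and count nucleoids with one fixed rule for splitting lobes. I will check a blinded subset by eye and report the proportions separately for each independent culture.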